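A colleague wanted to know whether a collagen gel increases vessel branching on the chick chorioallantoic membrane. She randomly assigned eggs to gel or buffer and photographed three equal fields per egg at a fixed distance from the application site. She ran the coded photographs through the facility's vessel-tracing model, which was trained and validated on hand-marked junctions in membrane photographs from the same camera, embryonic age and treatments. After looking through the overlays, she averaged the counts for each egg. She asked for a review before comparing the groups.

Her approach is sound, and she can go ahead.

Automated branch counts need special suspicion when a model is moved to images unlike those it learned from. A model trained on membrane and fundus photographs, for example, can draw one very thick vessel in a fluorescent skinfold chamber image as a mesh and mark single forks repeatedly. Counts can then reach about ten times a manual count while length and the overlay seem fine. With such images, the first job would be to zoom in on the widest vessels and compare their junctions with hand marks.

Here, the model was trained on the same tissue, camera, age and treatments, and its junction counts were validated on them. The large membrane vessels are familiar to it, so there is no reason to repeat that work. The ordinary analysis applies.

1. State which vessels count, using the definition under which the model was validated.
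2. Keep magnification and software settings the same for both groups.
3. While the files are still coded, exclude fields spoiled by glare, bleeding or poor focus, using one rule throughout.
4. Divide each field's junction count by its analyzed area, and average the fields within each egg. Because her fields are equal in size, her mean counts give an equivalent comparison.
5. Plot one value per egg. Fields from one membrane are not independent replicates, so her decision to average them matters.
6. Compare the groups with Welch's t-test if the egg values are reasonably symmetric, and report the difference in means with its confidence interval.
7. Record the model version, the number of eggs and any exclusions.

If the gel group has a clearly higher junction density, she can read that as more branching among the vessels her definition includes.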